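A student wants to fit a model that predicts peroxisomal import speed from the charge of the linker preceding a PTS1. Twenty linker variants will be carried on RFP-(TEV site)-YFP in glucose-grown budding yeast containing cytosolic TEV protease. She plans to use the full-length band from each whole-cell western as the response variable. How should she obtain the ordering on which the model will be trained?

Each molecule is either cut first, stranding RFP in the cytosol, or imported first, keeping RFP peroxisomal whatever follows. Faster import therefore raises R = peroxisomal RFP brightness / cytosolic RFP brightness.

A band records only whether cutting happened. Fast and slow tags can look equally cut, an observation limited to one reporter's unquantified blot, so a real charge effect could vanish from her fit.

She should admit blot values only if they separate known fast and slow tags. Train the model on confocal R at high protease, and confirm the order with a protease-free assay.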